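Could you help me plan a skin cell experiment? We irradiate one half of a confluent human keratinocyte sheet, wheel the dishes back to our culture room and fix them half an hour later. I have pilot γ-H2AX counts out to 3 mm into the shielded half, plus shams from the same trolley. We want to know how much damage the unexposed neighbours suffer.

Subtracting travelling shams is standard, but they have no bystander signal to lose on the trolley. Cells appear to regenerate that signal locally, and sloshing probably dilutes their messengers, lowering damage even millimetres away.

Leave one set warm and untouched at the irradiator until fixation, and wheel another back. Fix both at 30 minutes, each with its own shams. Over a preselected distance band, subtract the wheeled set's excess over sham from the stationary set's. This measures your bias, which matters because the evidence is slim and keratinocytes may differ. Meanwhile, treat the pilot as a probable underestimate.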